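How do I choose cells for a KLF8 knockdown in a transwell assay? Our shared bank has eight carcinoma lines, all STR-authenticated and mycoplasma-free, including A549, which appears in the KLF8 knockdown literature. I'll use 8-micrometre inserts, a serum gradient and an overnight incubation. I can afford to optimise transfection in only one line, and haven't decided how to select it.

Best answer: Misidentified cells are the standard worry with a shared bank, but authentication deals with that. What your list lacks is any measure of the target, leaving prior use as the tempting tiebreaker. Published use can be a poor guide to abundance, because ratios conceal faint baselines and antibodies can bind the wrong protein. Data collected for other purposes are more useful, as nobody selected them for a result about your gene.

Such data show that untreated A549 makes next to no KLF8 mRNA, under half a part per million. Following the literature would probably spend your one optimisation on an empty or off-target result.

For all eight lines, find control samples in the supplementary tables of several unrelated RNA-seq studies. Multiply KLF8's share of the protein-coding total by a million, and compare it with TBP, a modestly expressed housekeeping gene. Compare orders of magnitude, because units differ between tables. Cross off lines consistently below one where TBP is well detected. Check the best two or three from your bank by intron-spanning qPCR, reading raw Ct values, and by a validated antibody. Optimise transfection only once one of them clearly expresses KLF8.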